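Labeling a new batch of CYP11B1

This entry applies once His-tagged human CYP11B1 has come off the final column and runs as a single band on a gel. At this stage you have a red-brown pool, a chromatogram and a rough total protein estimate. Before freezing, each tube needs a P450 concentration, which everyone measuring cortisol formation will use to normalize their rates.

Quantify the substrate-saturated ferric enzyme at 393 nm, and cross-check by CO binding in Cymal-5. The ordinary CO assay reads low because dithionite leaves some CYP11B1 unreduced, even with excess substrate.

1. Make two samples of roughly 1 µM in 1 cm cuvettes. Scan against enzyme-free blanks throughout, since difference traces conceal unreduced protein.
2. Give the first 400 µM 11-deoxycorticosterone. Check that the peak shifts cleanly to about 392 nm and that extra steroid changes nothing, because the coefficient assumes high-spin heme.
3. Multiply A393 by the dilution factor and divide by 0.096 to get stock µM. This requires no reduction, although it can count inactive heme.
4. Give the second 5 mM Cymal-5 and no steroid, which lets wild-type enzyme convert fully. Add fresh dithionite, scan, then bubble CO gently.
5. Wait for the 448 nm peak to stop growing. A remaining 392 nm band signals unreduced enzyme, and a 420 nm bump suggests inactive P420. Either makes the CO result a lower bound, so label the tubes from step 3.
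6. Otherwise, subtract the pre-CO scan and compare (ΔA450 − ΔA490) × dilution factor / 0.091 with step 3.

Exclude Cymal-5 from cortisol assays, because it may bind as a substrate does.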